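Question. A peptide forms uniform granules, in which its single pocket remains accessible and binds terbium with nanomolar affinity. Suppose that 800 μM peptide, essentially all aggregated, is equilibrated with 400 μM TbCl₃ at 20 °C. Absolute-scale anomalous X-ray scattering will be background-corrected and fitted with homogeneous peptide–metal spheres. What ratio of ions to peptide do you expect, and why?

Model answer. The method senses all the metal in a particle and labels it bound. Such totals mislead when a second source escapes the blank, as when an enzyme's substrate provokes cofactor breakdown that is mistaken for product formation. For granules in excess lanthanide, that source is probably accumulated salt, and the homogeneous fit can be about tenfold high.

That requires a supply of unbound metal. Here pockets outnumber ions two to one, at concentrations far above the dissociation constant, so virtually every ion occupies a pocket. Almost none remains to form a salt phase.

The granules' total metal is therefore their bound metal. Fit the homogeneous spheres as planned, using the nonresonant, cross and resonant terms together, and expect 400/800, or about 0.5 ions per peptide.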